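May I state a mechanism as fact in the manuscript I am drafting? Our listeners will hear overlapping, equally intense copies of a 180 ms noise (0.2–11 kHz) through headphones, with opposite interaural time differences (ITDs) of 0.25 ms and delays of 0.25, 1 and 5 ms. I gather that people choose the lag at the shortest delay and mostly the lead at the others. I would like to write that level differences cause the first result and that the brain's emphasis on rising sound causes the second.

State the response pattern firmly, but call both explanations likely.

The acoustics are certain. At frequency f, delay D and ITD magnitude T, the lead-side gain is 2|cos(πf(D+T))|, against 2|cos(πf(D−T))| opposite. Show these across your full bandwidth, since an isolated band can favor the side listeners reject. They favor the lag consistently at 0.25 ms and alternate at your other delays. The assumed step is that this consistency drives the judgment.

You can also say plainly that the overlap itself favors the lead at longer delays, even without onset and offset differences. To model this, weight instantaneous ITDs in bands from 0.2 to 1.5 kHz by 1/(1+exp(−z)), multiplied across ears, where z is each envelope's standardized derivative. The pooled histogram leans toward the lead, whereas an unweighted one centers near zero. Getting the direction right does not establish the mechanism, because adaptation or delayed inhibition could also produce the bias.

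Write: "Lag reports likely reflect level differences that agree across frequency. The lead bias likely reflects emphasis on rising envelopes, although adaptation or delayed inhibition could also account for it."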